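Can a tube be full of fibrils while the dye that reports them stays dim? It can. Mix amyloid-beta monomers with a non-ionic amphipol polymer, and fibrils can grow abundantly while thioflavin T barely brightens. Possibly the polymer covers the grooves where the dye sits. Any probe, you see, counts only the sites it can reach.

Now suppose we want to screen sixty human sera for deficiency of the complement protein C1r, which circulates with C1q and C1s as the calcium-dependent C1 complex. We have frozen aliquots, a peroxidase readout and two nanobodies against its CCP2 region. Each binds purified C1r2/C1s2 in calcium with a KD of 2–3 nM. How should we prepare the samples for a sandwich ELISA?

Notice that our target has more company in the sample than it had in the binding test. Partners can cover a site, and then something plentiful looks scarce. For the fibril, read C1r; for the dye, our nanobodies; for the polymer, the rest of C1. Those impressive affinities were measured without C1q, one binder at a time. We could end up calling healthy people deficient.

Such nanobodies can indeed give almost nothing in serum, probably because assembled C1 hides their epitopes. You might calculate that dilution will separate the complex, but detection can fail at 1:100 even without added calcium. So take it apart deliberately. Dilute serum 1:100 in PBS with 0.05% Tween-20, 0.5% BSA and 5 mM EDTA, add no calcium, and put the standards in that buffer too. The evidence covers just one pair, so before screening, run normal serum and purified C1r with and without EDTA. Unmasking should raise only the serum signal.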